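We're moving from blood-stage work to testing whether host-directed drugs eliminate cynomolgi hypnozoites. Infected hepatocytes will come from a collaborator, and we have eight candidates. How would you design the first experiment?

I'd run a small dose response against established hypnozoites, measuring host health in the same wells. Ask for primary macaque hepatocytes infected in collagen-coated 96- or 384-well plates, and get the hypnozoite count per well first. Aim for at least 50 per condition across replicates, ideally 100.

Test all eight at 0.1, 1 and 10 µM in triplicate, shifting the range to bracket known host-target potency. Dose from day 5 to day 8 with fresh compound at each feed, then fix around day 12 so dead forms can clear. If the cultures won't last, dose from day 4 to 7 and fix on day 9 or 10.

Include at least eight vehicle wells at 0.1% DMSO, a tafenoquine or primaquine titration as the positive control, and atovaquone, which should spare established hypnozoites. Fill the outer wells with buffer.

Stain for parasite HSP70, UIS4 and DNA, and count small uninucleate forms, schizonts and hepatocyte nuclei separately. Advance compounds that halve hypnozoites while retaining at least 80% of nuclei, then confirm with full curves, a second infection and an unrelated inhibitor of the same target. Judge toxic candidates by their nontoxic doses, diluting further if needed, because sick hepatocytes can leave damaged vivax hypnozoites uncleared and countable, and cynomolgi might behave similarly. Dosing from day 0 answers a different question, prophylaxis, so save that for spare wells.

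Before shipping, arrange biosafety approval for macaque cells because of B virus, and send one trial plate. If it travels badly, send the compounds to your collaborator instead.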